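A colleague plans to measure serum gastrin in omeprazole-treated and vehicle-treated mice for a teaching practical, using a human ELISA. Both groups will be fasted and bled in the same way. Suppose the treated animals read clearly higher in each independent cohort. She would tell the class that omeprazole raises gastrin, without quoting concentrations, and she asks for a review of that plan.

The plan is sound. The concern with human gastrin kits arises when mouse groups read alike, because one such kit reportedly misses the elevation in mice known to have high gastrin. A null result therefore needs support from high-gastrin animals and their controls, collected the same way. Her conclusion would rest on a clear, repeated increase between identically handled groups, so there would be no null to misread. She also claims only the direction of change. She should use her kit and present the rise as planned.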